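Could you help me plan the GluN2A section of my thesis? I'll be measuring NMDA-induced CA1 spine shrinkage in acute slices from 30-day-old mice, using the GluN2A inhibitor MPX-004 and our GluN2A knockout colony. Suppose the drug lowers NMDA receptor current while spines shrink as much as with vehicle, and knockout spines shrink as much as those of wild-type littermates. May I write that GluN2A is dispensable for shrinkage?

Such data arise when a subunit carries some of the current but isn't needed to shrink spines. An ineffective inhibitor can mislead when it is your only evidence: in these slices, Ro 25-6981 lowers current and spares shrinkage even though GluN2B is required. Your argument, however, includes a knockout, and spines that shrink normally without GluN2A do not need it.

Express each spine's volume relative to its baseline, compare MPX-004 with vehicle and knockouts with littermates, and show both differences with confidence intervals. Then write that GluN2A is dispensable for this shrinkage.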